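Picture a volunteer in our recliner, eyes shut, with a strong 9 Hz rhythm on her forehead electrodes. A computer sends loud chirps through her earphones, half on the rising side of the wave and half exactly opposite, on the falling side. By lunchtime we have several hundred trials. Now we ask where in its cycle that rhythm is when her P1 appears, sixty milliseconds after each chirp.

Filter forward and backward, and you may find the two groups just a few tens of degrees apart. Did the computer miss? You can't conclude that, because this happens even with correct starting phases. Your filter sees the future, and has probably imported the later response that both groups share.

So stop the raw data at P1. Fourier transform, drop negative frequencies, double positive ones, apply a causal 6.75 to 11.25 Hz filter's complex response, invert, and read the final angle. Expect nearly opposite groups, showing where her rhythm was heading, though not that it survived untouched.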